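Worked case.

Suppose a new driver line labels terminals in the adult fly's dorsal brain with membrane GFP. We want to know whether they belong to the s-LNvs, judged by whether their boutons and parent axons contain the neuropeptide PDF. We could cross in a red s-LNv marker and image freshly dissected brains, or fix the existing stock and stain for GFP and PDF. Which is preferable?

One route processes a delicate terminal before it is seen. Processing can remove fine extensions while sparing larger parts, probably because thin membrane is poorly stabilised. Indeed, s-LNv boutons lose their filopodia on fixation, so counting those requires unfixed brains.

That loss may well occur here, but it could mislead us only if filopodia entered the decision. Identity is being judged from boutons and axons, which remain, and a bouton stripped of filopodia still belongs to the same neuron. Choose fixation, which saves a cross and tests for PDF directly. Stain a batch of brains and follow the two signals along the projection in single optical sections.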